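How much should you trust the name on a marker? The zebrafish "macrophage" reporter mpeg1:mCherry also colours some neutrophils arriving at a cut larval tail. Two kinds of immune cell get tallied as one until a second reporter exposes the difference.

Or take RA4, a "ganglion cell" antibody. In the young chick retina it temporarily stains cells destined to become quite different neurons, so reliable counts need other markers. Each name records what people were looking for, and leaves out what else is labelled. That brings me to your project.

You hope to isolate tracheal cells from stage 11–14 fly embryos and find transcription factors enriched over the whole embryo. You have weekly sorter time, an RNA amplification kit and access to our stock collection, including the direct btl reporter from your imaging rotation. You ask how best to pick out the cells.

Once you dissociate an embryo, the marker is your only evidence of identity, and all cells bearing it become one population. Your versions of the neutrophils and young retinal neurons would donate their transcription factors to your list, and you might spend a year on a gut regulator.

So please don't sort on btl alone, however good your pictures were. Its activity runs past trachea and midline into endoderm, lateral ectoderm and amnioserosa. You could expect merely a doubling of trachealess, and a midline comparison would leave those three unaccounted for.

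Search the stocks for a narrower enhancer, or two that share only the trachea. Turn up the gain and note everything labelled at each stage. Use your first booking to try several gates, and check by qPCR that tracheal markers outstrip those of every other tissue you noted.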